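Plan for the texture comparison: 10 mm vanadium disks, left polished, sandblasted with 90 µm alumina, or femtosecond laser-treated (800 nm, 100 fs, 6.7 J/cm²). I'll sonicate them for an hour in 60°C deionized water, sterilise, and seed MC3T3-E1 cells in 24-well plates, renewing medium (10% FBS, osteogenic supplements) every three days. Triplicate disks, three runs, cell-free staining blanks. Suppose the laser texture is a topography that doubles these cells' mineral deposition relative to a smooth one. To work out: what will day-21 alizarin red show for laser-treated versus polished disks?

A doubling requires healthy cells on both surfaces, so the metal itself matters. Unlike titanium, vanadium does not form a durable protective oxide in warm, aerated medium. It corrodes and releases soluble species, including vanadate, which inhibits phosphatases and is toxic at roughly tens of micromolar. Dissolving only about 5 nm from one disk face releases around 2.5 µg, enough to make 1 ml of medium about 50 µM. Three days between changes should readily allow that.

Sonication may remove loose oxide, but it will not stop further corrosion. Laser treatment adds surface area and oxide, probably increasing release. Cell-free blanks will correct for dye trapped in the texture, but cannot correct for poisoned cells.

I should first check viability and dissolved vanadium over a few days, and move the texture comparison to titanium. On these vanadium disks, I expect few surviving cells and alizarin red near the respective blanks at day 21, with no twofold advantage for the laser-treated surface.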